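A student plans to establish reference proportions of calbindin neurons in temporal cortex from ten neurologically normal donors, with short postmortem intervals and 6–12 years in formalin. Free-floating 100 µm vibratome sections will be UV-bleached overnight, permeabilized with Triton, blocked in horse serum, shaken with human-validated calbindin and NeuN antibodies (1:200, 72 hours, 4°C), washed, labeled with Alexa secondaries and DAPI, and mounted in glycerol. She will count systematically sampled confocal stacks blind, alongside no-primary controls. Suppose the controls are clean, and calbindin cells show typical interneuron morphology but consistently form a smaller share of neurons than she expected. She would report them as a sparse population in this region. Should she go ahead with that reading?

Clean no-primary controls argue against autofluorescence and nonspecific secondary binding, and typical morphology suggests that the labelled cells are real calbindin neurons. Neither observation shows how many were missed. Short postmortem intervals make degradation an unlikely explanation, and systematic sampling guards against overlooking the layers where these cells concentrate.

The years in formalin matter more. They may have masked some epitopes, but before blaming that, has enough antibody reached the cells? Heavy cross-linking is likely to slow diffusion, the centre of each section lies 50 µm from a surface, and a single dose can be depleted on the way in. Even 72 hours may leave calbindin faint or superficial. Bright cells near the surfaces would look typical while weaker and deeper ones went uncounted, and if NeuN labels more completely, the share would be low in every donor. Counting only near the surfaces would not recover faint cells, whereas more time with fresh antibody could help with both.

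She should not call the population sparse yet. On adjacent sections, including the longest-fixed tissue, she should compare one, two and three 72-hour rounds of fresh primary at 1:200, and plot each marker's signal and counts against depth at identical settings. The gain is not assured, but rising counts would show that the first staining was incomplete. She should report proportions only from a schedule that labels evenly and gives stable counts.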